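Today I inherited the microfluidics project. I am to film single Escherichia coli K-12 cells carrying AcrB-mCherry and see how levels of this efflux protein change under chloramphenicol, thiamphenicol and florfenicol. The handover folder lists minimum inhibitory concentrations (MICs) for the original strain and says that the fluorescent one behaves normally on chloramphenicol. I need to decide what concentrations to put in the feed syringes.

First I will measure MICs for the parent, the fusion and an acrB knockout together on all three drugs. Chloramphenicol cannot vouch for its relatives, because mCherry could cost nothing there and severalfold elsewhere. I might end up filming arrested cells.

For each drug, parent over fusion tells me what was lost, and fusion over knockout tells me what survives. I can accept some loss if the second ratio stays comfortably large everywhere. Then I will fill the syringes according to the fusion's own MICs and judge any derived mutants against that strain.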